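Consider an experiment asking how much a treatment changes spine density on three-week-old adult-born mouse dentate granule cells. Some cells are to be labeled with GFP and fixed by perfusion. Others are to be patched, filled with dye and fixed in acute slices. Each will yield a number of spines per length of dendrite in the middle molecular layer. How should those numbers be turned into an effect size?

A count reflects both the neuron and its preparation. Let perfused controls have density D, and let treatment multiply it by R. Let filled control and treated cells show fractions k and k′ of their respective perfused densities. The four means are then D, RD, kD and k′RD.

For these cells, k is a little over one half, with 0.56 serving as a first planning value. Dividing filled treated cells by perfused controls gives k′R, which can fall below one despite a real increase.

Dividing by filled controls instead gives (k′/k)R. When the fractions are equal, this reduces to R, while the absolute difference becomes kD(R − 1). Neuroligin-1 overexpression behaves approximately this way: its ratio is preserved and its difference roughly halves. Sample sizes must suit that smaller difference.

For another treatment, equal fractions are an assumption, and I would abandon it if cells matched for age and layer gave clearly different treated-to-control ratios in the two preparations. Likewise, matching filled and perfused densities would persuade me to drop the scaling.

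Therefore, give each preparation its own controls and transfer ratios only where they agree.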